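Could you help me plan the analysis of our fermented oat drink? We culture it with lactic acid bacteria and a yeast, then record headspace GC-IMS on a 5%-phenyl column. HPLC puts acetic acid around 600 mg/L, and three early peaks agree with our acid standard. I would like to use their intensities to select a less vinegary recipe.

First establish that those peaks respond to acid. In dairy, even 700 mg/L can be invisible, and ethyl acetate plus diacetyl can supply the same three peaks. Findings differ among instruments and may not transfer to oats, so run all three standards individually. Then measure a bacteria-only oat ferment with equal or higher assayed acid. If the peaks are missing, rank recipes by HPLC and tentatively relabel only peaks matching your aroma standards. Where diacetyl and the acid coincide, try roughly 120 °C in the drift tube, if allowed, or a polar column, and recheck the standards.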